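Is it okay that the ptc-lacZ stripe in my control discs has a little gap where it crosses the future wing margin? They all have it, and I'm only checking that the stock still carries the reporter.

Yes, that's normal. The ptc-lacZ stripe commonly weakens or breaks where it crosses the future wing margin, because the response to Hedgehog is damped there by the Notch and Wingless signalling at the dorsoventral boundary.

A clear stripe along the anterior side of the compartment boundary shows that the stock still carries the reporter, so go ahead and set up your crosses.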